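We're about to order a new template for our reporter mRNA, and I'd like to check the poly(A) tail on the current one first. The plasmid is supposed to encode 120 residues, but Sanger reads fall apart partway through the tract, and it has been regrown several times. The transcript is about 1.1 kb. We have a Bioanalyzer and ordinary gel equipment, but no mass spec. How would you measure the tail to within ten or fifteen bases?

I'd cut the tail off with RNase H and size it on a denaturing gel, since the Bioanalyzer can't reliably resolve fifteen bases on 1.1 kb.

Design a DNA 20-mer complementary to a site about 100 bases upstream of the tail. Mix 1 to 2 µg of RNA with a tenfold molar excess, heat to 70 °C for three minutes, cool slowly, and digest for 30 minutes at 37 °C. Run a second reaction that also contains oligo(dT), which removes the tail.

Clean up both and run them on 8% urea-PAGE with a low-range RNA ladder and SYBR Gold. The difference between the small fragments is your tail length, so expect roughly 220 and 100 bases. Slight broadening is normal from T7 slippage. The Bioanalyzer is a useful cross-check, though A-rich fragments can migrate anomalously.

While waiting for the oligo, cut the plasmid close to either side of the tract and run it on a DNA 1000 chip or 3% agarose. Avoid PCR, which slips just as Sanger does, even on intact tracts. Short or multiple tract bands indicate deletions. If you see those, retransform into NEB Stable at 30 °C, screen several colonies and bank a good one. For the new template, consider a segmented tail, which recombines less.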